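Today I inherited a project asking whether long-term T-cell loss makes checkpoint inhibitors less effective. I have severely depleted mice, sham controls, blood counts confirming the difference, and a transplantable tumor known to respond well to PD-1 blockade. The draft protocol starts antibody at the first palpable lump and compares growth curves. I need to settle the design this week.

A quick run could wrongly suggest that depletion is harmless, since a few functional T cells can handle tiny immunogenic tumors. I will first pilot anti-PD-1 alone against isotype in both hosts at several sizes, including 100–200 mm³, where laboratories report conflicting responses. If larger tumors resist even in shams and no size separates the hosts, I will give every arm local radiation and cisplatin first. That probably makes T-cell expansion limiting, allowing shams to benefit while depleted mice cannot. The evidence is sparse, so I will verify that separation here.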